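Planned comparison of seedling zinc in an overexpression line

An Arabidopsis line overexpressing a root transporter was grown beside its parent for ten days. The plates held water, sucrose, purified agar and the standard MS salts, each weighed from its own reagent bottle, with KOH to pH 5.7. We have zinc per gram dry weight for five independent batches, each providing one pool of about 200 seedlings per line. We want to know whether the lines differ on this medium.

We will compare the lines directly, taking the log of the overexpressor-to-parent zinc ratio within each batch. We will test the mean against zero with a t-test and back-transform the mean and its 95% confidence interval.

Commercial MS premixes can complicate such comparisons because some contain citrate, which can depress iron and shift zinc differently between genotypes. These plates were made from individual salts with no citrate source, so no extra medium controls are needed. We will report the ratio as the genotype difference at day 10 on standard MS.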